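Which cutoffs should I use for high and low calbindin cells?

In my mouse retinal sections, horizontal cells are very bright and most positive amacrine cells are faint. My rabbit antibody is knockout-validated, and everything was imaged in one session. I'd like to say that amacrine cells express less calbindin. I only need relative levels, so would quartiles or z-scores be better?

An antibody can find exactly the right cells yet misorder their protein levels, possibly because epitope exposure differs between types. Quartiles and z-scores both inherit that order.

Co-stain several mice with a chicken calbindin antibody, ideally against another region. Calculate the background-subtracted amacrine-to-horizontal intensity ratio per mouse for each antibody. Say "expresses less" if both ratios fall below one and differ little compared with that drop. Otherwise, write "less intensely labeled with this antibody" and seek evidence such as sorted-cell mass spectrometry. The frequency of such mismatches is unknown, so check your own tissue.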